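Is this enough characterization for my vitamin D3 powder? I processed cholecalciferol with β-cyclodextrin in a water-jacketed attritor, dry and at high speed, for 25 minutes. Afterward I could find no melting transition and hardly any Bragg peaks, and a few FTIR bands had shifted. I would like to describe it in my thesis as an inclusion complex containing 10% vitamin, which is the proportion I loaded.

You still need a content assay. Attritor beads create local heat and shear that the jacket cannot remove in time, and cholecalciferol is labile. Losing much of it could produce those same observations, which prove neither survival nor inclusion. Run HPLC on replicate extracts beside an unprocessed mixture, and report intact vitamin mass divided by powder mass. I cannot predict your loss. If the value is far below 10%, extend the extraction and check equipment rinses. Should it stay low, compare spray-dried and freeze-dried preparations by recovery.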